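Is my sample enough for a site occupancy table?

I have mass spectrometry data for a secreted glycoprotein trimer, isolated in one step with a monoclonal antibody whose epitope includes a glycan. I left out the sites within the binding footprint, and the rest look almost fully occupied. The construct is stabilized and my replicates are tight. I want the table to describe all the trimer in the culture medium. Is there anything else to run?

A glycan-dependent antibody enriches a subset of molecules that can differ from the rest at any position. Even distant sites can read roughly 20 percentage points or more too high, so omitting the footprint doesn't solve the problem. Stabilization and tight replicates don't rule it out either.

Build your table from trimer obtained by tag capture followed by size exclusion, which removes the monomers and dimers that the tag also collects. Check its size on a native gel. Prepare at least two independent harvests of the tagged protein, and put a share of each over your antibody as well. Using one analytical workflow, calculate glycosylated/(glycosylated + unglycosylated) signal per site. Look for individual sites where the routes disagree by more than the harvests do, because an overall mean will bury them.

If you can't make more protein, title the table as the antibody-bound fraction and note that vacancy in the whole trimer pool may be considerably greater. Leave the values unadjusted. This effect has not been widely characterized, and its size and location may differ for your protein.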